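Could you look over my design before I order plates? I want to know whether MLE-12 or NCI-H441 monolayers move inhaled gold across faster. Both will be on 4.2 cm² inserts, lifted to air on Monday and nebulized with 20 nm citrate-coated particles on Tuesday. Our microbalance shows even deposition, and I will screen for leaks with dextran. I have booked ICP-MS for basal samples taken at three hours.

Add about ten spare inserts per line to measure surface liquid. By Tuesday, one line may sit under several times more fluid, which dilutes the gold and lengthens its route. At three hours, that could pass for slower cells.

Keep the spares out of the dextran assay. At exposure time, pipette off their liquid without rinsing. Depth in µm is 10 × volume (µL) / 4.2. Below roughly 10 µm, report an upper bound or use confocal imaging. Add the depth your nebulizer deposits, then estimate starting concentration in µg/mL as 10 × dose (ng/cm²) / total depth (µm).

Pilot for a quantifiable dose in the range where the fraction crossing is dose-independent in both lines. Straight after exposure, wash the undersides and change plates to remove stray aerosol. At three and 24 hours, collect basal medium, two pooled apical rinses and cells separately.

If the wetter line holds gold apically for longer and then catches up, suspect the liquid. That explanation is plausible but unproven, so equalize depths, recheck the barriers and see whether the lag survives.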